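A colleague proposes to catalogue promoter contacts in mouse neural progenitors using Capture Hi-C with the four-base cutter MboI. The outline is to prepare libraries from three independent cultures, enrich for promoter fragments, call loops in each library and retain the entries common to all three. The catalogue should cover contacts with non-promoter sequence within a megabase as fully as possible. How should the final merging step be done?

The merge should allow for small differences in position. With MboI, as with HindIII, good replicates often put peaks on nearby fragments, and a strict three-way intersection would discard those calls.

For each call, find the nearest call from the same bait in each other culture. Tabulate agreement for identical fragment IDs, within 2.5 kb and within 20 kb. Use two callers if possible, since exact agreement between two replicates ranges from under a tenth with ChiCMaxima to about half with GOTHiC. Do not choose between them on that figure alone, as the most consistent calls can overlap active chromatin least.

Other labs' outcomes are mixed, so measure the benefit here. Shuffle one culture's calls while preserving their number per bait and their distribution of distances from baits. Then compare how often calls without exact partners acquire one. Expect only part of the gap to close.

If the real lists clearly outperform the shuffle, keep loops supported in all three cultures at the smallest distance giving most of the improvement, and report both agreement figures. If they do not, use the original intersection.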